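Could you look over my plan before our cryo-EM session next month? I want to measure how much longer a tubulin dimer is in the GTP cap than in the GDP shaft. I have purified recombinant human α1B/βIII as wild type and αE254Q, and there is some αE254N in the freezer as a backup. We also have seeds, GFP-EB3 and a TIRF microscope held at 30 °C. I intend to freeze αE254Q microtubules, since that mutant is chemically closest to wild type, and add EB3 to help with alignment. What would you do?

I would freeze a mixture that is mostly your backup mutant. Pure αE254Q (Q) grows and nucleates too fast, curves, and would probably halve your expansion estimate. Pure αE254N (N) grows slowly and binds EB3 in patches. The lattice probably amplifies a small defect repeated in every dimer, and mixing interrupts that repetition.

1. Begin with 2 µM Q, 8 µM N and 1 mM GTP.
2. Grow microtubules from seeds with about 40 nM EB3, holding total tubulin fixed. Cover 5–30% Q closely, alongside both pure mutants and your wild type. Expect curved, discontinuous growth above 30%.
3. Fit plus-end speed against Q fraction with a saturating exponential. Take the fraction that matches wild type and gives straight, evenly coated microtubules. This choice matters most.
4. At that ratio, vary the concentration C and fit v = (8 nm/13)(kon·C − koff). Your kon should agree with wild type, near 4 per µM per second.
5. Check properties you have not tuned. Follow turbidity, plot inverse time to 10% of maximum against concentration, and compare the slope with wild type. Look also for wild-type persistence length and mostly 13 protofilaments in glycerol-free buffer.
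6. Pellet the microtubules and verify their composition by mass spectrometry against known mixtures.
7. Reconstruct undecorated, 13-protofilament microtubules without imposing symmetry, and subtract the GDP dimer rise from that of the mixture.

Leave EB3 off those grids, because it changes the twist and pulls pure Q and the mixture to the same rise. Without it, expect about 83.2 Å against 81.5 Å for GDP, an expansion of roughly 2% with almost no change in twist.

Describe your result as coming from a mimic. No high-resolution native cap structure exists for comparison, and the mixture binds EB3 roughly three times more tightly than real growing ends do.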